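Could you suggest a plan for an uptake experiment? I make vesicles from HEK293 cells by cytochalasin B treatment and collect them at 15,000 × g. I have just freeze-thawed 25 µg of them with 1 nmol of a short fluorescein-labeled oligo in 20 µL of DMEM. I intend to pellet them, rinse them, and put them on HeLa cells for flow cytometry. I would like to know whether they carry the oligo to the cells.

The usual approach is to pellet away the free oligo, and its flaw appears when small natural vesicles must be ultracentrifuged. With only about 15 µg, one spin can remove nearly all the vesicle-associated signal. Such preps should go onto cells unwashed, alongside a matching concentration of free oligo.

Your vesicles, however, were induced with cytochalasin B. They pellet at modest speed and can be washed without an ultracentrifuge, so go ahead as planned.

1. Spin at 15,000 × g for 30 minutes, remove the supernatant, resuspend in buffer, and pellet the same way.
2. Resuspend in medium with vesicle-depleted serum and add to about 100,000 cells in a final 250 µL.
3. Include untreated cells, free oligo, and a lipofection positive control.
4. After 4 hours, wash the cells and record their fluorescence and the percentage that are positive.

Expect the vesicles to keep only around 1% of the input oligo, so do not report 1 nmol as the dose. Remember also that fluorescent cells do not prove that the oligo reached the cytosol.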